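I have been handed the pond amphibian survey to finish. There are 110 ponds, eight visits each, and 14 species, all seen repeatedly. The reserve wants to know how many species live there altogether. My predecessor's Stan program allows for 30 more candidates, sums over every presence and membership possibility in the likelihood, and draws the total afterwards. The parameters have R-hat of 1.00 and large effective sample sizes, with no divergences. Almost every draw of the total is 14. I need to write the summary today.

Could that pile of 14s mean stuck chains? It could in JAGS with sampled inclusion indicators and a Beta(0.001, 1) prior, where a nearly complete survey can leave the indicators barely moving and richness R-hat enormous. But this program sums the indicators out. Each total is drawn afresh from well-mixed parameters, so there is no indicator chain to stick.

I can take the diagnostics at face value. I will report 14 species, with the share of draws above 14 as the probability, under this model, that any were overlooked.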